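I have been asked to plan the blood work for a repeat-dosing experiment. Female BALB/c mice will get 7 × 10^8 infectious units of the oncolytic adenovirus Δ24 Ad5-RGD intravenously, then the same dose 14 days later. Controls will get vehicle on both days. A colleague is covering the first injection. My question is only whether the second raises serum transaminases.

Most people would bleed once, 48–72 hours after the injection, when viral expression peaks. Could that miss anything here?

It could in BALB/c mice meeting this vector for the first time. Their enzymes rise at 12 hours, probably in part because capsids kill Kupffer cells, the liver's macrophages, and can be normal again by day two or three. My colleague therefore needs both an early and a late sample.

My mice, though, will have had Ad5-RGD two weeks before. A second dose at that interval does not raise transaminases at 12 hours, so there is no early rise for me to overlook.

The late sample still matters. Some vectors injure the liver in that window in other strains, and labs disagree about late injury, so I will check our first few mice against vehicle before redosing the rest, with humane endpoints already agreed. Raised values would mean histology and closer monitoring, or a lower dose.

I will book the usual single bleed for ALT and AST, 48 hours after the second injection.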